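When you set up adult-onset neuronal RNAi in Drosophila with nSyb-Gal4 and trimethoprim-stabilized Gal80-DD, rearing on 1 mM trimethoprim (TMP) at 25°C does not keep the RNAi off during development. With Vps13D RNAi, larval motoneurons already have mitophagy defects, and adults emerge climbing poorly, even though nearly all pupae eclose. You could mistake this developmental damage for rapid adult degeneration.

The leak occurs because Gal4 stays substantially active under these conditions. Rearing at 18°C lowers this driver's output and makes repression by TMP much more complete. Gal80-DD may cope better with less Gal4, or too little TMP may reach neurons at 25°C. Cooling helps either way.

Combine 1 mM TMP with 18°C throughout development. With Vps13D RNAi, this leaves about a fifth as many defective motoneurons as TMP alone and a third as many as cooling alone. One way to induce knockdown afterward is to move newly eclosed adults to plain food at 25°C. Vps13D RNAi flies handled this way climb normally at first and then decline.

Compare your RNAi with a control RNAi for day-1 climbing and for a cellular phenotype of the knockdown before induction. Climbing alone misses faint leak: even on TMP at 18°C, Vps13D RNAi mildly enlarges larval mitochondria. Day-1 brains also carry excess Ref(2)p, an autophagy marker, probably from leak in pupae. Report any defect present before induction as developmental. Whole-head qPCR cannot exclude leak, because heads contain tissues that do not express the RNAi. Switching to elav-GeneSwitch does not avoid the problem, since it leaks with Vps13D RNAi at both temperatures without inducer.

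Rearing on TMP at 25°C is still fine if you are asking whether neuronal knockdown has an effect at any stage. It also gets Vps13D RNAi flies past pupal lethality, but the adults live only about a week.

How much the leak matters with other RNAi lines or drivers is not established. With nSyb-Gal4, use 18°C by default. With another neuronal driver, run the same checks after rearing on TMP at both temperatures, and keep 25°C only if it produces no early defects.

Whenever your conclusion depends on adult onset with nSyb-Gal4 and Gal80-DD, rear on 1 mM TMP at 18°C until eclosion, and check both cellular defects and day-1 climbing.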